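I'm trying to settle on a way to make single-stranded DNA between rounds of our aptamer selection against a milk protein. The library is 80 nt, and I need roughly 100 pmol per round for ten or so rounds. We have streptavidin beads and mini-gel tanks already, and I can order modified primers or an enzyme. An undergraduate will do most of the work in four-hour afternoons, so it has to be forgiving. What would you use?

I'd use lambda exonuclease with a 5'-phosphorylated reverse primer. It digests the unwanted strand, fits into an afternoon, and every stage can wait in the freezer. Order that primer HPLC-purified, since unphosphorylated strands digest poorly, and put a 5' FAM on the forward primer to protect and track your strand.

Allowing for losses, start with 200 to 300 pmol of duplex, typically 1 to 2 mL of PCR with 0.5 µM primers. Run a small cycle-number pilot each round, because overamplification makes byproducts. Clean up on columns rated for short DNA, then digest with about 5 units per µg for 30 minutes at 37 °C, titrating once on the starting library. Add EDTA, heat at 75 °C for ten minutes, and purify with an oligo cleanup column. Check a little on native PAGE beside undigested product, and digest longer if duplex remains. Plan one afternoon for PCR and another for digestion, and always save half the template.

If byproducts persist, switch to a reverse primer with a spacer and tail, and cut the shorter strand from a urea gel. That gives cleaner DNA but adds an overnight elution. Your beads with a biotinylated primer and NaOH elution are quickest, but can shed streptavidin and the unwanted strand, an unwelcome addition when selecting against a protein.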